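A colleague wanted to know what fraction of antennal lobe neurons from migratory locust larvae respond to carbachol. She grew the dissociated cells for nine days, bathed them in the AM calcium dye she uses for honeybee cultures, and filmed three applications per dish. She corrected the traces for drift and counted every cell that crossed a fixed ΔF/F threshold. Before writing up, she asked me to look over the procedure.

These traces report cytosolic calcium only while the dye stays in the cytosol. Cultured locust neurons quickly pack several common AM dyes into compartments and expel them, so a honeybee recipe may leave responsive cells looking silent. Drift correction cannot restore that signal, and her count could be too low.

I would repeat the work with Cal-520 AM, which loads these neurons well. She should wash for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then load with 8 µM dye in that medium for 90 minutes at 30 °C.

The evidence against other dyes is qualitative and comes from one laboratory, so hers deserves a full-length pilot alongside it. Puncta would suggest trapping, and dimming in unilluminated fields would suggest loss.

Before scoring any cell as unresponsive, she should apply the ionophore calcimycin at 5 µM, early in some dishes and late in others. It bypasses receptors, so a feeble rise implicates the dye, and a smaller late rise suggests poor retention. Every later recording should end with it.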